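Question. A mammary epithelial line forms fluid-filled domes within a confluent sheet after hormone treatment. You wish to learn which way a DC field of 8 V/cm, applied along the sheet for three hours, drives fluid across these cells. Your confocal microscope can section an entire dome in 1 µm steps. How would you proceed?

Model answer. A leaning dome might mislead in a single optical plane, but complete stacks remove that concern. The harder problem is that the measured cavity is fastened to something the stimulus may move. Pulling on an enclosure's attachments can drain it even while fluid is being pumped in.

Fields make many epithelia migrate. In kidney cultures this turns dome inflation into deflation, probably by disrupting the rim. Should mammary sheets behave similarly, inward transport would be scored as outward.

Direction must therefore be read from domes in verified stationary tissue. Track flat sheets at 8 V/cm and, if they migrate, seek a stalling dose of the PI3K inhibitor LY294002. Begin near the kidney value of 25 µM, remembering that excess can reverse movement. Preincubate for an hour, maintain the dose, and compare field with sham, both with and without drug. Select domes by a speed cutoff taken from shams, blind to volume. Swelling in still regions alongside shrinkage in moving ones would support the suspicion.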